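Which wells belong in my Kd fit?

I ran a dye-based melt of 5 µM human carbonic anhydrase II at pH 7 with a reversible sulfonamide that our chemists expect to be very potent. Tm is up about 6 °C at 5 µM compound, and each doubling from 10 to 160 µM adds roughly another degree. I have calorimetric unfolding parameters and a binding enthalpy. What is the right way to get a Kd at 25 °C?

Trimming the high doses because the compound is supposed to be potent would throw away your most useful data and leave the answer needlessly sensitive to protein concentration.

There is a case for leaving them out. Some picomolar binders raise Tm until one equivalent and then no further, perhaps because they dissociate too slowly during the scan. Fitting that plateau makes them look too weak, so one anchors the model at the ligand-free and first saturated points. Your Tm, however, is still climbing at 32 equivalents, as equilibrium predicts. Use all the wells.

1. Confirm the active protein concentration, Pt, and take T₀ from the ligand-free controls. Convert everything to kelvin and molar units.

2. Describe unfolding with your measured enthalpy and heat capacity change held constant: ΔGu = ΔHu(1 − T/T₀) + ΔCp[T − T₀ − T ln(T/T₀)], and Ku(T) = exp(−ΔGu/RT).

3. Describe binding with Kd(T) = Kd(Tr) exp[(ΔHb/R)(1/T − 1/Tr)]. Set Tr to 298.15 K and ΔHb to your binding enthalpy.

4. For each total ligand concentration, solve Lt = [Ku(Tm) − 1][Kd(Tm) + Pt/(2Ku(Tm))] numerically for the predicted Tm. This allows for the ligand taken up by protein, which matters in your lowest doses.

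5. Adjust Kd(Tr) to minimize the squared differences between predicted and observed Tm over the entire series.

6. Plot the residuals against dose. They should scatter around zero, including at the top end.

Report the result as the observed Kd at pH 7 and 25 °C, list the parameters you fixed, and allow about twofold uncertainty. If you also want the intrinsic constant, divide by (1 + 10^(pKs − pH))(1 + 10^(pH − pKz)), using the pKa of your sulfonamide for pKs and that of the zinc-bound water for pKz. Nothing in the curve you describe calls for special treatment.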